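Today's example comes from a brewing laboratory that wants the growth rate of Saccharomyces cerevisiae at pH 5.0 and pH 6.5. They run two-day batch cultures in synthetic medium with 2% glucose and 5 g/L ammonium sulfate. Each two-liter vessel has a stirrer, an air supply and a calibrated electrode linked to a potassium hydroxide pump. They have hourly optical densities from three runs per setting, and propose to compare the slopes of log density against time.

Before we accept those slopes, ask whether the cells really experienced the stated pH. Yeast release acid as they consume ammonium, and in an unattended flask the medium can sink to around pH 3.4. Heavy buffering near neutrality delays growth, and urea alone can slow it. That is when you would use 2.5 g/L each of ammonium sulfate and urea, with very dilute citrate-phosphate.

Now look at the equipment. The electrode drives a base pump, so acid is neutralized as it appears. These cultures are being titrated throughout the run, and there is no accumulating drift for a nitrogen mixture to cancel. The ordinary ammonium medium is the right choice.

So we proceed just as they proposed. Glance at the controller record, as you would for any fermentation. Plot the natural logarithm of blank-corrected density against time, select the exponential stretch and fit a line for each run. Its slope is the specific growth rate, and ln 2 divided by that slope is the doubling time. Compare the two settings using the runs as replicates.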